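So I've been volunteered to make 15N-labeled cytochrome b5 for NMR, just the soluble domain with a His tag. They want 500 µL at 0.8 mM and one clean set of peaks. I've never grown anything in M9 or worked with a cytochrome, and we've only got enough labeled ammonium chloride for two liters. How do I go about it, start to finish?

Two liters should be enough, since you need 0.4 µmol, or about 5 mg. Rehearse with unlabeled medium, then label one liter and reserve the other.

- Make M9 with 1 g/L labeled ammonium chloride as the only nitrogen source. Add separately sterilized glucose (4 g/L), magnesium sulfate (2 mM), calcium chloride (0.1 mM), thiamine, trace metals with iron, and antibiotic.
- Assuming a T7 vector, grow fresh BL21(DE3) transformants in LB, then overnight in labeled M9. Dilute 1:50, grow at 37 °C to OD600 0.7, and induce with 0.5 mM IPTG overnight at 25 °C.
- Much of the protein will lack heme, which gives extra peaks. Slowly add hemin, freshly dissolved in 0.1 M NaOH, to cleared lysate until the sharp 413 nm peak stops growing.
- Purify by nickel and gel filtration into 20 mM phosphate, pH 7. Avoid reductants so it stays ferric.
- Concentrate using 117 per mM per cm at 413 nm, add 5 to 10% D2O, and record a trial HSQC.

Warn your spectroscopist that b5 binds heme in two orientations, doubling some peaks. Freshly reconstituted protein starts near 1:1, so allow a day or two at room temperature to equilibrate. Bovine b5 settles near 9:1, but rat stays near 60:40, so check your species before using any label.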